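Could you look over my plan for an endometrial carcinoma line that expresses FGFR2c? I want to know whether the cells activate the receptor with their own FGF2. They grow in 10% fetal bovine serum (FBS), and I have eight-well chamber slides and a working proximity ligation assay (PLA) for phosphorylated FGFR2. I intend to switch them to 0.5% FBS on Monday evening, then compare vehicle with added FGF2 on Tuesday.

Run your main test in 10% FBS, with starvation as a parallel comparison. A night in low serum can suppress the cells' own FGF2 while leaving their response to added ligand intact, giving a false negative with a convincing positive control.

At 60–70% confluence, wash and give fresh 10% or 0.5% FBS for 16 hours. Treat each arm for the final 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM infigratinib (an FGFR inhibitor), or both agents. Include 5 µg/mL heparan sulfate throughout. Fix in 4% paraformaldehyde for 30 minutes, run PLA with single-antibody controls, and count puncta per nucleus.

Stain for FGF2 in both arms, using wells without added ligand. This check matters because evidence for suppression is thin, and some FGF loops in other cell types persist without serum.

High, inhibitor-sensitive basal signal alongside FGF2 supports a loop. Trust a starved negative only if FGF2 is preserved. Since serum may also supply activators, follow up with FGF2 neutralization to identify the ligand and knockdown to establish its source.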